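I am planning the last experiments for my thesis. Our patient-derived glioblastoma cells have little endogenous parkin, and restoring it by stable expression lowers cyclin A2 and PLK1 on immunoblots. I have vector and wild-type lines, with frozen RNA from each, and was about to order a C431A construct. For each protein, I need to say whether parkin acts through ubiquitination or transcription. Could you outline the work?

Order intact parkin with an N-terminal nuclear export signal (NES) as your deciding construct. Changing C431 can cripple repression as well as catalysis, so rescue by C431A could make a transcriptional target look like a substrate.

Begin by confirming nuclear depletion with staining and fractionation. Expect that the fusion may express poorly, and bring wild-type expression down to its level.

Next, collect protein and RNA from all three lines. For each target, divide the drop in normalized protein with NES-parkin by the drop with wild type, measuring both from vector. A ratio near zero, with restored mRNA, supports repression. A ratio near or above one, with mRNA at vector levels, suggests cytoplasmic degradation. If wild type also lowers that transcript, both probably operate. Intermediate ratios may reflect both mechanisms or incomplete export.

Finish with promoter occupancy and binding-site reporter tests for repression, and co-immunoprecipitation plus ubiquitination assays for degradation. You need these because the strategy is not widely tested, tags can change activity, and export would also remove any nuclear degradation.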